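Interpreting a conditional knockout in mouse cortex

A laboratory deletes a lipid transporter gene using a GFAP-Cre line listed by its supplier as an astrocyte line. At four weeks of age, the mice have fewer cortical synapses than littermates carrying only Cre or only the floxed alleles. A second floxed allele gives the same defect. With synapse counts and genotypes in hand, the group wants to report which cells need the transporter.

First establish where Cre has acted. Some GFAP-Cre lines recombine in progenitors that also produce neurons and oligodendrocytes. Neither littermate controls nor a second allele would expose this, because both knockouts share the driver.

Cross the line to a Cre-dependent nuclear reporter and section the assayed cortical area at four weeks. Classify cells using astrocyte, neuronal and oligodendrocyte markers, with the reporter channel hidden. Then reveal the reporter and calculate two fractions:

- Coverage is the number of labeled cells of a type divided by all cells of that type. Calculate it for every type.
- Specificity is the number of labeled astrocytes divided by all labeled cells.

Name every substantially labeled population in the conclusion. If neurons are among them, the defect could originate in astrocytes, neurons or both. Labeling only identifies candidates, so narrow the claim by repeating the deletion with a driver verified to spare neurons. If the defect persists and astrocytes are the only population the drivers share, an astrocyte requirement is supported.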